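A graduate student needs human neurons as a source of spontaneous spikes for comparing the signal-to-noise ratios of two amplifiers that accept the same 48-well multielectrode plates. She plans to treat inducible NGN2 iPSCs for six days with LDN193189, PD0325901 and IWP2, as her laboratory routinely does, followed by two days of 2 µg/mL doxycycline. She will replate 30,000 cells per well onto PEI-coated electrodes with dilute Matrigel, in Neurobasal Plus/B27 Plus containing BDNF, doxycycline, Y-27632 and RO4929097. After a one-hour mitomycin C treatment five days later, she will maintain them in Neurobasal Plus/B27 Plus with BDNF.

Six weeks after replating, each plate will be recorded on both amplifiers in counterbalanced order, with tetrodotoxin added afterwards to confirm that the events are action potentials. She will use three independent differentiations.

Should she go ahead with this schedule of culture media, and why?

An amplifier comparison asks little of a culture. The neurons must fire spikes that stand clear of the noise, and those spikes must stay similar between two recordings. We can judge the media against those two needs.

Consider first whether the schedule will make firing neurons. Six days of BMP, MEK and Wnt inhibition should push the cells towards an anterior neural fate. Two days of doxycycline might look short, but it continues in the replating medium, giving up to a week of NGN2 expression. Notch inhibition encourages exit from the cell cycle, so by the time mitomycin C arrives, it should mainly remove the remaining dividing cells. Six weeks with BDNF is then a reasonable time for spontaneous firing to develop.

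A student might object that a more physiological medium, or added astrocytes, would give livelier networks. That is plausible, but how many spikes does she need? An electrode detecting just one spike every ten seconds collects sixty in ten minutes, enough for a useful mean amplitude. A typical 48-well plate has 768 electrodes, so even if only a tenth are active, she gets more than seventy paired comparisons. Spikes of a few tens of microvolts should also be readily detected over noise of a few microvolts. Mature synapses and synchronized bursts are unnecessary, and quiet intervals actually help her measure the noise.

Could the medium favour one amplifier? Its conductivity affects electrode noise, and its composition affects excitability, but both instruments see the same medium, electrodes and cells. Moving a plate can briefly change its temperature and pH, but counterbalancing spreads that disturbance across both amplifiers. Electrical artefacts could pass for spikes, but they would persist in tetrodotoxin, and three differentiations protect her against one unrepresentative batch.

She should go ahead with the schedule as written. It is very likely to supply far more spikes than she needs, and her laboratory already knows how to run the induction.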